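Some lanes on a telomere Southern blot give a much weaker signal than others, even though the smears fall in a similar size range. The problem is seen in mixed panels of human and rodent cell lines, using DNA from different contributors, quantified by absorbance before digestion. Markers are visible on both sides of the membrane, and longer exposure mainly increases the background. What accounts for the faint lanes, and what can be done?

Most likely, the faint lanes contain less genomic DNA than the absorbance readings suggest. RNA, free nucleotides and residual phenol all inflate A260, and their amounts vary between contributors. Visible markers on both sides make a general transfer failure unlikely.

The quickest check is the stained gel photograph from before transfer, which helps separate three possibilities:

1. If the bulk DNA is also faint, the lane was underloaded. Treat with RNase A, repurify and measure with a double-stranded DNA dye such as Qubit. Let viscous DNA dissolve fully, and measure again after digestion, when it pipettes evenly. Load equal amounts, usually 2 to 3 µg.
2. If loading is equal and brightness follows species or cell line, the samples probably differ in telomeric repeat content. Smear position reflects repeats plus subtelomeric DNA, but only repeats bind probe. Mouse lines with shortened telomeres and long flanks can therefore run alongside human samples while giving much less signal. Conversely, Chinese hamster lines have abundant interstitial repeats that can make their neighbors look weak. Load around 5 µg of the faint samples and expose them separately. Q-FISH, or native in-gel hybridization followed by denaturation, will distinguish terminal from internal signal.
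3. If loading is equal and the weakness covers adjacent lanes or cuts across them, suspect local transfer or hybridization trouble, which edge markers can miss. Roll out bubbles, weight the stack evenly and use enough hybridization solution to keep the whole membrane wet.

For the next blot, take two faint and two strong samples, requantify them and run each at 2 and 4 µg in shuffled positions. If the difference disappears, it was technical. If it stays with the sample, it is probably real, and long-read sequencing can establish the actual repeat length.

A faint lane is still usable when its whole smear stands clear of background. Otherwise, rerun it with more DNA, because the short fragments disappear first and the calculated mean will be too high.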